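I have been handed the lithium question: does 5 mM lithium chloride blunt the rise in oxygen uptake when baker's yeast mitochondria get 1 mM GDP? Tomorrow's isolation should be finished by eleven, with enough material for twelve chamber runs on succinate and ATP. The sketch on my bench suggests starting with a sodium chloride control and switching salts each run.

That schedule could make lithium look inhibitory even if it does nothing. Fresh mitochondria can give roughly 2.3-fold stimulation on run one, then stay near 1.25-fold for hours. Swapping the order would just hand lithium the big response.

I'll leave run one untreated and list it by itself. From 15–30 minutes afterward, I'll repeat sodium controls until two in a row rise above their baselines by the same amount, within normal scatter. Only then will I start the balanced comparison, saving one aliquot for a final control to check that the level held.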